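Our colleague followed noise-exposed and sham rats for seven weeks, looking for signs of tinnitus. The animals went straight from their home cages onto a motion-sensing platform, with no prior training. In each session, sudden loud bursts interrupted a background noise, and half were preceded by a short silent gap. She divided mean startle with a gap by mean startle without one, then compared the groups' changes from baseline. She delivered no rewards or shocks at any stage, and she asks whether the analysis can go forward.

Weeks of unpunished testing cause trouble when the measure is a learned avoidance. A rat taught by shock to stop licking in silence starts again once the shock is withdrawn, so even controls overshoot their baseline. Such tasks need their mild, capped schedule maintained.

These rats, however, were never trained. Inhibition of startle by a gap is a modulation of a reflex, and there is no punishment history to extinguish. Adding shocks would maintain nothing and could itself alter startle.

She should proceed as planned. For each rat, session and background frequency, she should calculate the gap to no-gap ratio, then test whether its change over time differs between groups, accounting for repeated measurements of each animal. A ratio moving toward one means that the gap inhibits less. The customary checks still apply: no-gap startle must remain well above the platform's noise floor, and the rats must still hear the background. If those hold, she can report a selective rise in exposed animals as a gap-inhibition deficit compatible with tinnitus, though it does not prove the percept.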